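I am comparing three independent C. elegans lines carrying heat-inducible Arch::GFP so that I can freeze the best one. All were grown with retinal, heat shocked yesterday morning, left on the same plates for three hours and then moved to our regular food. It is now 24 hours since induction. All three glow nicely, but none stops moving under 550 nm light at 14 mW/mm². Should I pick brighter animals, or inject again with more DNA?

Keep the lines, and feed these same worms retinal today. Its free pool probably became inadequate within about 6 hours of transfer, while Arch needs roughly 12 hours after induction to become fully effective. Your extra three hours came too early. Unloaded Arch::GFP still glows, so neither brighter animals nor more DNA addresses the likely problem.

1. Move half of each line onto bacteria containing 500 µM all-trans-retinal, leaving the rest on regular food.
2. Keep both halves dark at 20°C for at least 3 hours, which should load the existing protein.
3. Retest at the same intensity. If only the fed worms stop, the cofactor was missing.

Do this now, because responses mostly fade by the third day.

To rank the lines, induce fresh animals, keep them on retinal throughout recovery and test at 12–24 hours, including controls that never receive it. If you need regular plates, transfer at 24 hours, since loaded Arch lasts at least another day. These timings have limited support, so let your controls confirm them.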